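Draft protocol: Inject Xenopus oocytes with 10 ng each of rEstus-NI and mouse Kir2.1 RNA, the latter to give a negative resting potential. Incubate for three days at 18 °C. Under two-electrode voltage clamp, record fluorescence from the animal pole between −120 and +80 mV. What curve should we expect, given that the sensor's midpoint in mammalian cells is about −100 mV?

Comments: The draft loads one membrane with both a reporter and a protein meant only to prepare the cell. At high density, such proteins may associate, and a reporter that works by changing shape can then respond differently although its input is perfectly controlled.

Kir2.1 has this kind of effect on rEstus-NI in HEK293T cells, probably through contact with the voltage-sensing domain. The response falls by about half, and heavy expression drives the midpoint toward −50 mV. Whether oocytes behave likewise is untested, but suspect a shallower, more positive curve, which could be wrongly attributed to frog membranes or to temperature.

Kir2.1 cannot be assumed to leave an ASAP-type sensor unchanged, and better clamping won't cure an effect that needs no current. Amend the protocol as follows.

1. From one batch, prepare oocytes with sensor alone, sensor plus Kir2.1, and sensor plus nonconducting Kir2.1-V302M.
2. Subtract background, normalize to −120 mV, and compare amplitudes and midpoints. Interference should appear with both channel forms, and current-dependent clamp error only with the conducting one.
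3. If interference appears, omit the channel or try Kir2.2, titrating its RNA against resting potential. Accept the substitute only if the curve stays close to that of the sensor alone.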